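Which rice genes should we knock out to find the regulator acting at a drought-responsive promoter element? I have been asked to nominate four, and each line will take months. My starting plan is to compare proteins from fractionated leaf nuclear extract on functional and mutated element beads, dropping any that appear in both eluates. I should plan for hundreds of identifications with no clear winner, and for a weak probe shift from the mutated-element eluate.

The knockouts can only be as good as the list, and an active control means my filter could throw away the regulator before we transform anything.

I need a control with less factor in it. I'll expose that half to functional beads first, then put its supernatant on fresh mutated beads. The experimental half will meet mutated beads first and fresh functional beads second. This order serves to identify Elba in flies. The shorter lists there may reflect sticky proteins staying on the first beads, or richer input going onto fewer beads.

For rice, an improvement over one pass is only a hope, so I'll begin with a miniature version using the same bead volume throughout. Gel shifts and silver staining of all four salt eluates will let me compare rounds.

After a successful cross, I'd subtract the control, order the remainder by spectral count, and test the leaders separately and pooled, in case binding needs partners. Competition and supershift would precede any nomination. I'll scale up if most functional-element activity remains and either background or control activity drops. Failing that, I'll nominate from one pass without automatically excluding shared proteins.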